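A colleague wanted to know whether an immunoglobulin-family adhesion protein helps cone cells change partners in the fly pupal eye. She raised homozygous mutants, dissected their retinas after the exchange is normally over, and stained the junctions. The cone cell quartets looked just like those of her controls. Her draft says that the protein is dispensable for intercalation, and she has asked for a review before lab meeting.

Most people would first dissect more retinas, but that cannot settle this. Junctions compete, so removing adhesion everywhere may preserve a balance that removing it from particular cells would upset. She should make small, marked FLP/FRT clones of the same allele. She should then classify quartets by whether one or both cells losing contact, gaining contact, or surrounding the quartet are mutant, and compare each class's defective fraction with fully wild-type and fully mutant clusters. Pooling would dilute any effect. Until then, a role for differences between neighbors remains untested.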